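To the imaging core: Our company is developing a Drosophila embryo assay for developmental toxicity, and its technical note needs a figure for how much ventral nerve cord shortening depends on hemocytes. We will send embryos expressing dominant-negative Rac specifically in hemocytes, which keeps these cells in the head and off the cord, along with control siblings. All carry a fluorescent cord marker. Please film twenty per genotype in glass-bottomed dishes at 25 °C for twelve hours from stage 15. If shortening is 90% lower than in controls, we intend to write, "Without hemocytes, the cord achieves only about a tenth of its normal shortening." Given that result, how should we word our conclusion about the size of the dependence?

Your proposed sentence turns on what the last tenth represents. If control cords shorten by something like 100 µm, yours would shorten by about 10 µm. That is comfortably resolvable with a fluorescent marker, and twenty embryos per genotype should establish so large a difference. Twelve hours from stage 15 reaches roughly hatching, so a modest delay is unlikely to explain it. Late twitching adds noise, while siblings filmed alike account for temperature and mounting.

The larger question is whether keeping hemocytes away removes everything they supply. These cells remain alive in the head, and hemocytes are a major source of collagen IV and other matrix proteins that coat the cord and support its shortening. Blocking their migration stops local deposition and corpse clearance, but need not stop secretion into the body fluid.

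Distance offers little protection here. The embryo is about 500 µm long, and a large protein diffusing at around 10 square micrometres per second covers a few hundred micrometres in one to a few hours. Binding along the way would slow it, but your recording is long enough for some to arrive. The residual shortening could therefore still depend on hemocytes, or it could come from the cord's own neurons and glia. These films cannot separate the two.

Collagen that binds before travelling far assembles near the cells that made it. With every hemocyte held in the head, that region receives matrix meant for the whole embryo. Could such a lopsided coat itself obstruct a cord that is trying to shorten? If so, some of the 90% is injury that an embryo without hemocytes would escape, and the error need not run towards 100% at all.

No diffusion estimate can weigh that harm against the help from escaping protein. It takes observation to learn that trapping is usually the more severe condition, with gut herniation, deformed cords and less shortening than in embryos lacking hemocytes. That knowledge rests on sparse evidence and supplies no dependable correction. One additional set of films, using embryos that never make the cells, would expose the difference.

We would write: "Blocking hemocyte migration reduced shortening by about 90%. Because trapped hemocytes can cause further damage, the true dependence is probably smaller." To put a number on it, send us hemocyte-free embryos with control siblings, after confirming by staining that the cells are absent throughout.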